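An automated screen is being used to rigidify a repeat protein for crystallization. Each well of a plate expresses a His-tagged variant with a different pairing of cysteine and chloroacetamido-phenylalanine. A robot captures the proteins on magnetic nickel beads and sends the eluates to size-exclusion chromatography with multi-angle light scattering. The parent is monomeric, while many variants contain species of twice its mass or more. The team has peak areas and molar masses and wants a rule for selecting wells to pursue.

Most people would sort the wells by percentage of monomer and discard the bottom of the table. Tracing the origin of each peak shows why this can fail.

Light scattering reports the mass of a particle, with no record of when its chains joined. The heavy peaks thus combine oligomers inherent to a design with any introduced by its preparation. With this electrophile, His tagging and nickel purification can add oligomers even at good positions. The amount varies, so no constant can be subtracted, and the parent cannot serve as a blank because it lacks the electrophile.

The monomer peak is also a sum, containing both closed and open chains. The quantity needed is therefore:

Stapled yield = monomer mass fraction × closed fraction of monomer.

The first factor calls for material made without tag or nickel, and the second calls for time to react. Obtain them as follows.

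1. Rebuild the variants without the tag, including those that scored badly. Protease release from the beads may come after chains have joined.
2. Replace the beads with ion-exchange plates suited to the scaffold's isoelectric point and stability. For a basic scaffold, try cation exchange, lysing in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0.
3. Load cleared lysates, elute with salt rising to 500 mM, and check for truncated chains.
4. Concentrate the full-length fractions and hold them near pH 8.5 overnight.
5. Transfer into 50 mM potassium phosphate, pH 7.0, and repeat the chromatography. Divide monomer area by total protein area on the concentration trace.
6. Estimate the closed fraction by intact mass spectrometry, since light scattering cannot resolve the 36 Da loss.
7. Multiply the fractions, test the leaders for melting temperature and function, and isolate their monomers by gel filtration for crystallization.

The tag problem is known only qualitatively, from myoglobin, and its cause is unsettled. Process a few wells by both routes to learn how much it affects this scaffold.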